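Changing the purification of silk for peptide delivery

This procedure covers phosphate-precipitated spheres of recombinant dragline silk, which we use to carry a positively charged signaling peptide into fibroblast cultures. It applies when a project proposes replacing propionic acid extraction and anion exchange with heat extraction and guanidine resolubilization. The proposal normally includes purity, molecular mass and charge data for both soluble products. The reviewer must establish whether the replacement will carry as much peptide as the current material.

Never approve the change on solution data alone. Heat/guanidine silk can look more attractive to a cation while dissolved, then produce spheres with only about half the negative potential. With doxorubicin, the switch can cost a third or more of the payload. That estimate is provisional, and the steps below establish whether it applies to our silk and peptide.

1. Check the folding of each soluble product by infrared spectroscopy or circular dichroism, using about 1 mg/ml for the latter. Keep concentrations equal, as dilute silk is more disordered. Stocks that differ in beta-sheet may become indistinguishable in this respect after assembly.

2. Salt out both products in parallel at one volume of silk to ten of 2 M potassium phosphate, pH 8, so that purification is the only variable. Weaker silk solutions give finer particles without necessarily closing a charge gap.

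3. Determine particle zeta potential in 10 mM NaCl and assess pores by electron microscopy. Any reversal of the solution ranking will appear here. Treat it as a forecast, because hydrophobic contacts may also hold the cargo.

4. Expose 1 mg of particles overnight to 1 ml of aqueous peptide at 25 µg/ml, and do the same with a neutral compound. Report (initial concentration − supernatant concentration) × volume / particle mass for each. Base approval on the peptide value. The neutral control helps separate electrostatic attraction from a simple difference in area.

5. Retain the untreated acid route if it loads better and payload is the priority. Where small, smooth particles matter more, bring the acid stock down with 20% ammonium sulfate, redissolve it in 6 M guanidine thiocyanate and dialyze against 10 mM Tris, pH 7.5. Applying this to both stocks should erase their differences in particle size and appearance.

6. Requalify reprocessed material for charge and loading, since neither is known to follow appearance. Assay release separately, because uptake does not show how much peptide reaches the cells.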